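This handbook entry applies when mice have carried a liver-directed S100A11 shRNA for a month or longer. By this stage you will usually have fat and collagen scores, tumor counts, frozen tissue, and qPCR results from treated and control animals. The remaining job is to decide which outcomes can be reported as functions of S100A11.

A quick write-up may overstate the fibrosis benefit and overlook tumor protection, because S100A10 protein can also fall.

1. Blot both proteins in treated and control livers with paralog-specific antibodies, since qPCR and short cultures can miss the loss.
2. If S100A10 falls, attribute outcomes to the treatment, because its loss reduces fibrosis and promotes tumors in fatty liver.
3. In that case, add an S100A10-only knockdown group, because labs disagree on whether steatosis improves or worsens.
4. Recheck in each model, because evidence for the depletion is limited.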